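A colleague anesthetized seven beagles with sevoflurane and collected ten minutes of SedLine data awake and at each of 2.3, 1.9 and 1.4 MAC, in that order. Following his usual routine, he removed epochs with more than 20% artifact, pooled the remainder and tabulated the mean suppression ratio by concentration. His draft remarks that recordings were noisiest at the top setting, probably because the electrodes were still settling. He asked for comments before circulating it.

The exclusion rule is the main thing to change. SedLine sometimes counts heavily suppressed canine EEG as artifact without any movement. The filter may thus have removed the deepest periods, leaving a table that understates suppression. I suggest redoing the analysis in this order.

1. Restore all epochs, and export raw EEG alongside artifact, suppression ratio and muscle activity.

2. Write down the movement and suppression you expect in each condition. Artifact should be moderate awake and minimal during continuous anesthetic EEG, but may be high or low during heavy suppression.

3. Open the rejected stretches. If the trace is almost flat, the muscles are quiet and impedance was acceptable, retain it as likely suppression and look up the dose and blood pressure. Attribute it to movement when muscle activity is high, or to electrodes when impedance is poor.

4. Score some flagged and unflagged stretches by hand as 100 × suppressed time / total time, and compare with the monitor. Epochs that passed the filter may be heavily suppressed too.

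5. Summarize each beagle at each setting before averaging, since dogs can differ by tens of percentage points at depth. Plot artifact against suppression and muscle activity within each dog, without using one index to estimate another.

6. Present the table with and without exclusions, and state how much data each condition lost.

To probe the settling explanation, see whether the flags faded just as continuous EEG returned, with the electrodes untouched. Your descending order ties depth to elapsed time, and possibly to low blood pressure, so a pilot in another order would help.

Finally, word the discussion cautiously. Average artifact at peak suppression can far exceed the awake value with sevoflurane yet fall below it with isoflurane or propofol. Nobody knows why, and the evidence is sparse.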